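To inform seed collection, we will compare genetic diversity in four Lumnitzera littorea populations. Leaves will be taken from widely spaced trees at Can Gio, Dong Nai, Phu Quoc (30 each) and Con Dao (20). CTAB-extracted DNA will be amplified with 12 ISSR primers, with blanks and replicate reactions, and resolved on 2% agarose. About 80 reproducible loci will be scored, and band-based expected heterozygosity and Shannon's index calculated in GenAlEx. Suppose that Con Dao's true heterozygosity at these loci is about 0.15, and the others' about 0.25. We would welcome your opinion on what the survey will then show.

The first consideration is whether Con Dao's smaller sample could distort the comparison. Twenty trees will miss a few more rare bands than thirty, but rare variants contribute little to expected heterozygosity. The usual small-sample bias is about 2.5% for twenty trees and 1.7% for thirty, and somewhat more with dominant markers. The resulting difference amounts to thousandths, against a true gap of 0.10.

A second consideration is that ISSR bands are dominant, so heterozygotes cannot be distinguished from band-present homozygotes. GenAlEx infers allele frequencies assuming Hardy-Weinberg proportions, which selfing or mating among relatives could violate. This shifts estimates upwards at some loci and downwards at others, perhaps by a few hundredths overall. However, fixed loci still read as fixed, and the same calculation applies to every population. Erasing a 40% deficit would require large, opposing biases between sites, which is unlikely.

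The remaining issue is whether 80 loci give enough precision. With a rough between-locus standard deviation of 0.18, each population mean has a standard error near 0.02, and a difference has one of about 0.03 or less. The expected gap is thus three or more standard errors. Occasional co-migrating bands on agarose could narrow it slightly, but should leave the contrast evident.

The survey should therefore show Con Dao as clearly the least diverse population, with expected heterozygosity near 0.15 against about 0.25 elsewhere. Shannon's index should agree, at roughly 0.23 against 0.38, and Con Dao will probably have fewer polymorphic loci. Any ordering among Can Gio, Dong Nai and Phu Quoc will be largely noise. Those three are reasonable main sources of diverse seed, while Con Dao still merits representation, particularly if it carries private bands.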